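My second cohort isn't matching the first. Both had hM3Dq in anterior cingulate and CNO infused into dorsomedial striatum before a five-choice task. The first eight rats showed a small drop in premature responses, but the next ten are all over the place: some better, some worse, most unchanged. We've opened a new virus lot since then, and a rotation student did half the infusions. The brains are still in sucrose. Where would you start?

Start with the histology, because my best bet is that expression or cannula placement varies more in the second cohort. Section both cohorts together if you can, stain for the tag, and have someone blind to behavior score cingulate expression, striatal terminal density and injector tips. Set exclusion criteria first, then plot each rat's change against labeling at the tip.

Weak labeling throughout cohort two points to the lot, so compare titer, serotype and expression time. Test it in two or three rats before more surgeries, allowing six to eight weeks for terminals. Scattered tips call for revised coordinates.

While the brains sink, split the data by who infused. Blocked injectors lose the effect, while stressful restraint can shift premature responding either way and should disturb vehicle days too. Next time, keep one handler per rat, give mock infusions, track a bubble in the line, and leave injectors in for a minute or two. Check that the CNO was fully dissolved.

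It's also quite possible that the first result was chance. Compare that small drop with ordinary variation between baseline days. If well-targeted rats show nothing, report both cohorts and confirm that CNO affects these terminals in slices before running a third. Check which way evoked currents move, since terminal hM3Dq can reduce release, though this may not hold at your synapse. Lengthening the intertrial interval from 5 to 7 seconds on test days would give you more premature responses to reduce.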